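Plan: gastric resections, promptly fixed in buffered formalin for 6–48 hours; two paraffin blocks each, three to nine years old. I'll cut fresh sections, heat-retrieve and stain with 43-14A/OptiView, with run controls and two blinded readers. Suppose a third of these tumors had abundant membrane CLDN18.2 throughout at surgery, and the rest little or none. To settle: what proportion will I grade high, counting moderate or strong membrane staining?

About a third will grade high, and they should be the tumors that had abundant CLDN18.2 at surgery.

Could three to nine years of storage have faded the antigen enough to lower that figure? Abundant membrane staining would have to fall to weak or absent across much of the tumor. That is unlikely in well-fixed tissue kept in ordinary archive conditions. Storage loss mainly affects cut sections, where a few micrometers of tissue sit exposed to air and humidity for weeks or months. Tissue inside a block is far better protected, and I am cutting fresh sections. Slight fading could move a borderline case, but these tumors start well to either side of the threshold, so block age should not change the count.

The rest of the method favors a faithful result. Prompt fixation for 6–48 hours preserves the epitope, heat retrieval exposes it, and 43-14A with OptiView gives clear membrane staining where the protein is abundant. The antibody recognizes both CLDN18 isoforms, but in gastric tumors the signal is essentially 18.2. Because the positive tumors express it throughout, either block should represent them, and the two readers should seldom disagree.

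I expect moderate or strong membrane staining in roughly one tumor in three, in older and newer blocks alike, with the remainder weak or negative.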